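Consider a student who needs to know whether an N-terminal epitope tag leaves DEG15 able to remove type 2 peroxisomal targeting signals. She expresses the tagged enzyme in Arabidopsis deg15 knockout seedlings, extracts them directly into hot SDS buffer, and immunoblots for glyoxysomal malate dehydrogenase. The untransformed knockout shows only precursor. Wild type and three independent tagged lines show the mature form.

The usual reading takes mature malate dehydrogenase as evidence of functional DEG15, and its weakness is that other proteolytic activities can cut the same susceptible junction. That weakness matters when precursor and enzyme are mixed in vitro, where thiolase and citrate synthase precursors must decide the question.

Here, cleavage took place inside seedlings. In the plant, maturation of this protein depends on DEG15, as the knockout lane confirms: the plant's other proteases are present, yet the precursor persists. Immediate denaturation also guards against cleavage in the extract.

The student should therefore read the blot in the ordinary way. She checks loading, confirms that the product migrates with the wild-type band, and compares the lines using unsaturated exposures. If she wants a number, the processed fraction is the mature signal divided by the sum of the mature and precursor signals. Restoration of the mature form in independent lines shows that the tagged enzyme supports processing, and she can go on to use those lines.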